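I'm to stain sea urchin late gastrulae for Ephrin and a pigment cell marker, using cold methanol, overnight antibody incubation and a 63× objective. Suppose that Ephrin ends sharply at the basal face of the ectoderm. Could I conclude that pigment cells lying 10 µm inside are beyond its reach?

That boundary would come entirely from solvent-treated material. Processing can strip some structures and spare others, so an edge may just mark what survived. I'm reminded of resin-embedded muscle, where collagen's X-ray peaks can vanish, nobody knows why, while the filament peaks persist.

Here the survivors are cell bodies. The casualties are known to be cytonemes, basal projections up to 15 µm long bearing most of the Ephrin signal. I could call a cell unreachable that was being touched in life.

So, no. Methanol loses cytonemes despite convincing ectodermal staining, as does routine formaldehyde. To keep them, I'll fix for 20 minutes in PEM (PIPES, EGTA, magnesium), starting at 4% formaldehyde. I'll check that the pigment marker tolerates it, then image at least 15 µm into the blastocoel.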